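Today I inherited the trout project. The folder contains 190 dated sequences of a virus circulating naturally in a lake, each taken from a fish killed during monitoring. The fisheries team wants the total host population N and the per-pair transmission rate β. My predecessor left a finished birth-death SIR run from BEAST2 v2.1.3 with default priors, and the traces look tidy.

Tidy traces won't tell me whether N is about five times too high and β ten times too low, as can happen with these settings. I'll estimate both again through approximate Bayesian computation, which tends to get closer. That means dating my tree, simulating ten trees per proposal, and steering the chain by their average tree-shape kernel similarity to mine. I'll keep BEAST2's removal and sampling rates, since it does those better. Reports of the bias conflict, so I need to try both pipelines on lake-like simulated alignments with known answers.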